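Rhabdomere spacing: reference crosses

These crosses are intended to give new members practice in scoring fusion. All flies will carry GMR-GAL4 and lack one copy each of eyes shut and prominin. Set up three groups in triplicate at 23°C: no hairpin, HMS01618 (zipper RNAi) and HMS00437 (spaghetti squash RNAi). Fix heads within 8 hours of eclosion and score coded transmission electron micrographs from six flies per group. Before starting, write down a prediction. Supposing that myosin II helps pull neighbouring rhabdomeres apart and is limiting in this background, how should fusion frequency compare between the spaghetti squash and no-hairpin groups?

Let's start with what opens the space. Eyes shut is secreted between the rhabdomeres and works with Prominin to keep their membranes from sticking together. With one copy of each, we have little margin. If myosin II supplies a limiting pull, then depleting its regulatory light chain, Spaghetti squash, should leave more neighbours in contact.

Now suppose we reach the wrong answer even though the no-hairpin eyes look as expected. What could that control have missed? A hairpin might silence an unintended gene and cause fusion for an unrelated reason. But that gene would have to affect rhabdomere spacing and be silenced substantially, and to overturn our prediction its loss would have to cancel the effect of losing myosin. We also have a different hairpin against zipper, the heavy chain of the same motor. If both increase fusion, two separate off-target accidents are a poor explanation.

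We could instead see no difference because too little protein was removed, since GAL4 is somewhat weaker at 23°C and we aren't measuring knockdown. However, GMR-GAL4 comes on behind the morphogenetic furrow in the larval disc, roughly two days or more before the rhabdomeres separate in the pupa. That leaves time for depletion, and if myosin is limiting, partial depletion should be enough. The temperature is more likely to moderate the effect than erase it.

So we write down that fusion should be more frequent in the spaghetti squash group than in the no-hairpin group. We expect mostly separate rhabdomeres in the controls and more ommatidia with two or more joined rhabdomeres after knockdown. The zipper group should shift in the same direction, though not necessarily by the same amount.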